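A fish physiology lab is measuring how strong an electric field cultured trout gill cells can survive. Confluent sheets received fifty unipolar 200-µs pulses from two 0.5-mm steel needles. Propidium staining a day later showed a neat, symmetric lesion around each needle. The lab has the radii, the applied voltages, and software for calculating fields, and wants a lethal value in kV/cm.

Begin with how a lesion forms. In a uniform conductor, the field scales with the applied voltage V, so a cell at distance r experiences V × e(r), where e(r) is the field per volt. Cells die wherever this exceeds their threshold. At the border, therefore, threshold = V × e(r). Both e and r must describe the actual killing.

Consider e first. Current produces gas at the cathode, and lethal trains of pulses lasting roughly 100 µs or more can cover a thin needle with it. The bubbles insulate the metal and reroute current, so the calculated field may be wrong at either electrode, by an unknown amount and in either direction. A wider cathode has a lower surface field and is less prone to this.

Now consider r. Within a day, dead cells can lift off and survivors can fill in, leaving a smaller but still symmetric lesion. Because e varies roughly as 1/r, a retreat from 0.5 to 0.4 mm would raise the answer about 25%. Staining within minutes would instead count cells that later reseal.

The experiment therefore needs repeating as follows.

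1. Set a 1.2-mm cathode and a 0.5-mm anode 2.2 mm apart between centers.
2. Simulate the electrodes, well, and liquid depth at 1 V, taking e about 5 µm above the floor.
3. Pulse in well-buffered medium, for example with 25 mM HEPES, placing the border 0.3–1 mm from the electrode.
4. Add propidium at 2–4 hours. Gill cells may die more slowly, so stain other wells through 24 hours and adopt the time of the largest lesion after resealing.
5. Measure r from the anode center, perpendicular to the electrode line, avoiding the cathode, where cells may peel.
6. Compute V × e(r), confirm it at a second voltage, and check heating with a thermochromic sheet beneath the tips.

The bubble remedy has only qualitative support and labs disagree, so look for gas during the strongest train. The answer applies only to monolayers at this pulse duration, number, and rate.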